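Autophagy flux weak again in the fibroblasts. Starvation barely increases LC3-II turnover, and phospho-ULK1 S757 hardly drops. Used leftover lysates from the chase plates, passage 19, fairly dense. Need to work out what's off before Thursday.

My best bet is the chase plates. If that was a cycloheximide chase, blocked translation can keep mTORC1 active and suppress autophagy, which explains both readouts. Amino acids accumulate, and short-lived mTORC1 inhibitors such as REDD1 and possibly the GATOR1 subunit NPRL2 run down, so those lysates can't show a normal starvation response.

1. I'll check what those plates received and blot any drug-free samples for phospho-ULK1 and phospho-S6K.
2. Today I'll seed fresh cells to reach about 70% confluence, then compare full medium with 2 h EBSS, each with and without 100 nM bafilomycin. Two washes first should exclude incomplete starvation, my second suspect. An extra EBSS pair with cycloheximide tests the first.
3. Density or senescence could also blunt the response, so I'll run an earlier passage alongside if one is growing, and switch if only that responds.

A 250 nM Torin well will confirm that S757 can drop, and give me a fallback inducer for Thursday.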